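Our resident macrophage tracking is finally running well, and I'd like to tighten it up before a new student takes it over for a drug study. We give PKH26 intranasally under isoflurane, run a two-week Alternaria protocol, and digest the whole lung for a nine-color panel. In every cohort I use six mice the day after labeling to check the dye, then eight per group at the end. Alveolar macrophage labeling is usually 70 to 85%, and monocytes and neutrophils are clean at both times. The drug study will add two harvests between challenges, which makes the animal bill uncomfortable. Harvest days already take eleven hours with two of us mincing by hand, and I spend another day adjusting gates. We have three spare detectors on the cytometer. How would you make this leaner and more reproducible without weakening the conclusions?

Your labeling efficiency sounds solid, so I would save on day-one checks and handling, and close one gap. Dendritic cells can pick up PKH26 transiently during allergen challenges and be counted as resident macrophages, even with clean monocytes and neutrophils. Your two time points could miss this. It may not happen with Alternaria, but your new harvests let you check.

1. Use spare detectors to complete a dendritic cell gate (CD11c+, MHC II-high, CD64-negative, MerTK-negative), plus a viability dye if you lack one. Any channel left empty helps identify macrophage autofluorescence.

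2. Cut the day-one check to two or three mice once the student reliably reaches 70%. Later, reserve it for new dye lots or operators. Record interstitial macrophage labeling separately, since it can be substantial. Check dendritic cells alongside monocytes and neutrophils at every harvest.

3. Keep eight per group for the primary endpoint, and size the interim harvests from your existing variance. Four or five may suffice for descriptive kinetics, each with concurrent vehicle controls. Time one about a day after a challenge, with three labeled saline controls and one challenged, undyed mouse for thresholds. If dendritic cells turn positive, confirm that your results survive stricter exclusion of them, and don't infer residency from dye alone.

4. Replace hand mincing with a gentleMACS or similar dissociator, using one aliquoted enzyme lot and premixed antibodies. Compare yield and viability on split lungs first. Validate fixation too, so acquisition can wait until morning.

5. Lock a gating template, hold cytometer settings to bead targets, and include a reference sample in each run. This should recover much of your gating day.

Label before starting the drug, randomize afterward, balance groups across harvest days and blind the analysis. Report absolute counts and dye intensity, since a drug could alter resident survival or division. Have the student run one complete harvest beside you, then freeze the protocol.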